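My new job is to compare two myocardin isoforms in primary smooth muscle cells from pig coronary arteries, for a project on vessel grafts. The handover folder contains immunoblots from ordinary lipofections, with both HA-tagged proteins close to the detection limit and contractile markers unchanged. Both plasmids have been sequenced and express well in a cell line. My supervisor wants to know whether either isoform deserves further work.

A quick report would call both isoforms inactive, when the cells have hardly made either one. It would also blame delivery alone, although sensing of plasmid DNA through cGAS–STING and TBK1/IKKε probably suppresses expression too. More DNA would not remove that brake.

I will therefore inhibit the kinases temporarily. For smooth muscle, I seed 15,000 cells/cm² in 24-well plates and lipofect 100–200 ng per well in complete medium. MRT67307 goes in just before the complexes, which can stay overnight on this cell type. Any medium change before 24 hours must include fresh inhibitor. Then I wash it away and harvest at 48 hours.

About 2–5 µM should be suitable, but I cannot assume pig cells match the four- to fivefold gain expected in human aortic endothelium. I will test zero to 5 µM at both DNA amounts, blot for HA, count stained cells and keep the lowest adequate doses that leave cultures healthy. Only then will I compare contractile markers, using an empty vector with matching DNA and drug exposure.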